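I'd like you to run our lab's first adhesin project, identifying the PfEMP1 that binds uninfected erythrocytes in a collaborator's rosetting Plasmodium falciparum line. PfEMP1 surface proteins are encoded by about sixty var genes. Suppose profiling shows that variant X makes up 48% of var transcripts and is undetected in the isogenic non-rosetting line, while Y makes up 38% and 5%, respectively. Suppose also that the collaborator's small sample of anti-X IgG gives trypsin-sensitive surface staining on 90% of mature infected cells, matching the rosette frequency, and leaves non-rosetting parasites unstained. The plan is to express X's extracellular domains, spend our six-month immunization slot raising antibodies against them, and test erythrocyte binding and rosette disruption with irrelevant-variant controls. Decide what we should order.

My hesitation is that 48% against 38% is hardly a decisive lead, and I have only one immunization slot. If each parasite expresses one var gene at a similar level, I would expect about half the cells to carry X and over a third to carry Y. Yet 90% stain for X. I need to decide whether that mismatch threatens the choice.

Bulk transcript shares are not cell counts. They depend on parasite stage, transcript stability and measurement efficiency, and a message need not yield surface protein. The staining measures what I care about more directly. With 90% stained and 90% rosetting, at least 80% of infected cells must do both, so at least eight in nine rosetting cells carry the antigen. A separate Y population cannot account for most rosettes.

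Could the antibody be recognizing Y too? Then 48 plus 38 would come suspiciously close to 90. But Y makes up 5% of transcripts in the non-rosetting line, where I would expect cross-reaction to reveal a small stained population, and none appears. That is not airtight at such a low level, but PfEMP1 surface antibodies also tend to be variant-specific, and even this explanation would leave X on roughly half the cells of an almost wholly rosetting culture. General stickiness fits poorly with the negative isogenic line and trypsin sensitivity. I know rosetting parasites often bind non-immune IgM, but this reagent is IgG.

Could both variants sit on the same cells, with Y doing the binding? That would be an exception to single-variant expression, but the numbers give me reason to entertain it. If the stained 90% made only X, the remaining tenth would have to supply all of Y's 38%, about seven times as much message per cell. Sampling differences or an untranslated transcript might explain that, but so would most cells expressing both genes. Y has also risen almost eightfold with rosetting.

Would anything I know distinguish adhesin from passenger in such cells? Selection would enrich both together, so X could be exclusive to this line and stain every rosetting cell while binding nothing. Y's 5% in the control line could represent a few cells, or too little protein to form rosettes. The planned assays would expose an inactive X, but only after the slot was gone, leaving me without reagents for Y.

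I can't tell which variant binds, and a second antigen costs much less than another six months. We should order NTS-DBLα, the usual erythrocyte-binding region, from both X and Y, and immunize separate animals in the same slot. I will compare erythrocyte binding and rosette disruption side by side with the irrelevant-variant controls, and stain both lines with each antibody. The adhesin will be the variant for which staining, binding and disruption agree.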